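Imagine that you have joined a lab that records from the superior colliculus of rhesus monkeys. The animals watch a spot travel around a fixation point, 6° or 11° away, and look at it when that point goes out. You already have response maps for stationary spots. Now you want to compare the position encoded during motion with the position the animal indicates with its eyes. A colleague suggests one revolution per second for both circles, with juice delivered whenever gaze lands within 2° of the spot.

Before you train anyone, ask whether the eyes will reach that circle. Humans can attend to a target making about two revolutions per second, yet their saccades fall short at a fraction of that rate. The reason is uncertain, but it appears to involve programming the movement. You could end up comparing neurons with a motor error that you had labelled perception.

The useful quantity is gain, saccade amplitude divided by radius. In humans it is approximately 0.39 + 0.56 exp(−0.010v), where v = 2πRf is speed along the path, R is radius in degrees, and f is revolutions per second. Your outer spot travels at 69°/s, which predicts landings between three and four degrees short. Your reward window would reject the typical response!

So decide on a minimum gain g, and calculate v_max = −100 ln[(g − 0.39)/0.56]. For 0.85, you get about 20°/s. Divide by each circumference, and you have 0.53 revolutions per second for the small circle and 0.29 for the large one. A shared rate must obey the large one.

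Do monkeys follow these numbers? You must find out, because even the human evidence for linear scaling is thin. Run stationary spots and speeds bracketing both limits. Extinguish the spot as the saccade starts, to limit adaptation, reward generously, and save the short saccades. Refit the curve with random effects for animals, ask whether radius still matters once linear speed is included, and move your limits accordingly.

Examine each animal's gain. Also fit peak velocity = a√amplitude to its stationary trials, and see whether motion makes saccades slow for their size.

Finally, separate direction from amplitude. Human saccades point about 80 milliseconds behind the target at 12° and up to half a revolution per second, with lags varying widely beyond that. Their angular standard deviation is near √[6.5² + (360f × 0.087)²] degrees. Measure both afresh in your monkeys.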